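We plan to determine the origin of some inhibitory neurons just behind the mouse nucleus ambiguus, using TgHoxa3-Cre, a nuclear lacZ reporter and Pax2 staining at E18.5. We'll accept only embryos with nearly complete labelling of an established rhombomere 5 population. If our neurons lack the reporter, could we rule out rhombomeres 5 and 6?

Most reviewers would ask about generally weak recombination, but your acceptance rule takes care of that.

I'm more concerned that success in one part of a target is standing in for success throughout. Coverage can vary between subgroups, and those left out then seem not to belong. Transfection offers a logical parallel: seeing one of several mixed plasmids expressed doesn't establish that the others are. Your r5 control is that one visible plasmid. It cannot speak for r6, so you could reject the true origin despite a perfect control.

In fact, TgHoxa3-Cre stops partway through r6, missing the caudal portion, while MafB-Cre covers the whole segment. Cross these two and Egr2-Cre separately to your reporter, map their edges at E11.5, and score the labelled fraction of your neurons in each animal. Label from all three means r5, and from both except Egr2-Cre means rostral r6. MafB-Cre alone suggests caudal r6, although you should check for late Cre expression. Rule out r5/r6 only if MafB-Cre is negative and its coverage verified.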